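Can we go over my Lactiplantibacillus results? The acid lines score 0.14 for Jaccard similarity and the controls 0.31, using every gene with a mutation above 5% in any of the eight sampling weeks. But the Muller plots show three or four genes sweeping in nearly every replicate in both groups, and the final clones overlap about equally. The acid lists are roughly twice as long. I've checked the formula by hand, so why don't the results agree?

Your arithmetic is probably fine, and the results measure different things. Muller plots and final clones emphasise the winners, whereas your Jaccard score counts a gene that touched 5% once as heavily as one that swept. Pooling eight weeks collects many such transients, mostly private to one line.

List length alone could explain the gap. Two lists of 17 genes sharing four score 4/30, or 0.13, while two lists of eight or nine sharing the same four score about 0.31. So these numbers don't show that adaptation to acid is less repeatable.

Recalculate using only mutations detected in at least two weeks in the same line, filtering before grouping by gene. Raising the cutoff to 25% or 50% is a useful check, but can still admit brief spikes. If the gap shrinks towards zero and the acid lines lose more genes, transients probably explain it. Report both versions, basing claims about lasting change on the persistent lists, and test each by shuffling treatment labels among whole lines, since pairs aren't independent.

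Mutations new in week eight couldn't persist, so try restoring the high-frequency ones, and cross-check with Bray-Curtis similarity on final gene frequencies. If a gap remains, the acid lines may really differ in their secondary targets.

Then look at why the acid lists are longer. If the extra variants rise and fall over consecutive weeks, more competing lineages is a good explanation. If they appear once near 5%, compare depth and sequencing batch between groups, require at least five supporting reads from both strands combined, and mask repeats. If one or two lines supply most of them, check mutS and mutL for a mutator.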